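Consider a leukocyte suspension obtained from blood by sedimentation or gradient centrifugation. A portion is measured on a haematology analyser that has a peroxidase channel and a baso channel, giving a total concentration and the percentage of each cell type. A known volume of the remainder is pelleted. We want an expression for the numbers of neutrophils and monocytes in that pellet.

The cells were isolated before their peroxidase was measured, and isolation makes neutrophils release that enzyme. Let the true neutrophil and monocyte fractions be n and m. If a proportion f of neutrophils fades into the monocyte gate, the analyser reports n(1 − f) and m + fn. Because n usually dwarfs m in mixed leukocytes, a small f badly inflates monocytes. Since f is unknown, measure n and m independently, by cytospin or lineage-marker flow cytometry. The nuclear baso channel still gives the correct concentration C, so volume V contains CVn neutrophils and CVm monocytes.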